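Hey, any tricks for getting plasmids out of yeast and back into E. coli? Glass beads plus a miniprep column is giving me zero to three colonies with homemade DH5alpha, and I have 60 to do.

Your competent cells are the likeliest limit. Yeast preps contain very little plasmid, and homemade chemical cells often give only 10^6 to 10^7 colonies per µg. Check yours with 100 pg of pUC19, then switch to electroporation or commercial cells rated around 10^9. Try a few of your existing preps first, since you may not need to remake them.

For better lysis, pellet 3 to 5 mL of a selective overnight culture and resuspend in 250 µL P1 with about 25 to 50 units of Zymolyase. Incubate at 37°C for an hour, then continue the miniprep, including the optional wash, and elute in 30 µL warm water. If you stay with beads, vortex for a full five minutes in P1.

Electroporate 1 to 2 µL, or use up to 5 µL per 50 µL of chemical cells. Adding more often backfires because yeast preps carry inhibitors. Recover for an hour in SOC, spin down and plate everything. Pilot four before doing all 60, and keep the colonies you already have. Check two per isolate, since yeast can carry more than one plasmid.

If these are screen hits, PCR the inserts with vector primers and sequence them first, so you only rescue the unique ones. For stubborn samples, try a Zymoprep yeast plasmid kit.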